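Cells given no sugar still appear to release acid in tests of maximum glycolysis. The signal probably reflects overestimation or an unidentified acid source, and it survives the standard corrections, so counting all of it can inflate glycolytic capacity.

Protein assays of isolated fat cells also read high, because albumin from the isolation buffer resists washing and is counted with the cells' own scant protein. Each signal has more sources than its name admits.

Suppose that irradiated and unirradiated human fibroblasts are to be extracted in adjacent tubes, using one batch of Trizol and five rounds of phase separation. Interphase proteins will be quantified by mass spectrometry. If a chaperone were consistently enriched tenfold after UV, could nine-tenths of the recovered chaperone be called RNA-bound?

Free chaperone persists through cleanup like the albumin, and escapes the blank like the unexplained acid. The particular reason is that interphases containing crosslinked complexes retain more free protein. The unirradiated tube thus understates background, and the true bound share could be far below nine-tenths, or even zero.

Such enrichment alone does not demonstrate binding. To obtain a meaningful fraction, mix equal amounts of SILAC-labeled irradiated (CL) and unirradiated (nCL) cells before extraction. The bound share of the recovered protein is then (CL − nCL)/(CL + nCL). Before calling the chaperone a binder, immunoblot equal, unproteolyzed aliquots with and without RNase, and require a stronger band at its usual mass after treatment.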